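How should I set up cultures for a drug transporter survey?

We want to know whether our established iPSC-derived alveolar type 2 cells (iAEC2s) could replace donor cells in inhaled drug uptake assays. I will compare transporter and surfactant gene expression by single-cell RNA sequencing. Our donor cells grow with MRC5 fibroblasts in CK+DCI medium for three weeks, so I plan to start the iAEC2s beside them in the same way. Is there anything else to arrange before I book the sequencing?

Best answer: Leave the fibroblasts out of the iAEC2 wells. Donor cells need MRC5 in that medium, but within a week those feeders lower SFTPC in iAEC2s and push some into a KRT17-positive transitional state. You could reject a useful model over changes your setup caused.

Start donor cocultures about 21 days before capture and the faster, feeder-free iAEC2s about 7 days before, both in CK+DCI. Capture them together at similar confluence, and report that feeders and duration differed. Evidence across lines is thin, so check SFTPC and KRT17 in yours after a week with and without MRC5.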